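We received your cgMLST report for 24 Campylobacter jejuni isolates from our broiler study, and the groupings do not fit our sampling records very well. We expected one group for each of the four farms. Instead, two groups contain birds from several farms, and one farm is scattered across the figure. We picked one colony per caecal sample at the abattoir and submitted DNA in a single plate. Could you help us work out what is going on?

The likeliest explanation is that the groupings are real, because C. jejuni rarely sorts neatly by farm. I would still exclude a plate error before interpreting them. These are the possibilities, in order:

1. Farms carry several strains and share common lineages. One colony per bird samples that mixture more or less at random, which can scatter a farm across the figure. Shared catching crews or crates at thinning can also move a strain between farms.

2. The groups are looser than they look. Check the allele distance table, since neighbours in a figure can be very different. Roughly 0 to 10 alleles suggests a recent common source, whereas dozens or hundreds indicate only shared ancestry.

3. Samples were misassigned. A reversed plate, a shifted column or a list entered by rows but loaded by columns could produce this pattern.

4. Material was mixed at the abattoir or in the plate. Caecal contents normally reflect the farm, but the outer surface and instruments can carry an earlier flock's strain. Mixed or weak DNA can also distort distances, so we should check for mixed bases and at least 95% of loci called.

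The quickest test is to mark each isolate's farm and genetic group on your original plate map, then list them in slaughter order. If one shift or rotation restores four tidy farms, suspect the plate. Nearly identical isolates from different farms in adjacent wells suggest carryover, while matches following slaughter order suggest contamination at sampling. If neither pattern appears and quality is good, accept the biological explanation.

For confirmation, regrow four to six surprising isolates from your stocks and submit fresh DNA in individual tubes. Matching profiles would clear the extraction and plate, though not the sampling. Please don't relabel anything on fit alone.

Send us the plate map, flock identities and slaughter dates so we can compare them with our records. Next time, disinfect each caecum before opening it, store three to five colonies per bird, and take boot swabs on the farm before catching.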